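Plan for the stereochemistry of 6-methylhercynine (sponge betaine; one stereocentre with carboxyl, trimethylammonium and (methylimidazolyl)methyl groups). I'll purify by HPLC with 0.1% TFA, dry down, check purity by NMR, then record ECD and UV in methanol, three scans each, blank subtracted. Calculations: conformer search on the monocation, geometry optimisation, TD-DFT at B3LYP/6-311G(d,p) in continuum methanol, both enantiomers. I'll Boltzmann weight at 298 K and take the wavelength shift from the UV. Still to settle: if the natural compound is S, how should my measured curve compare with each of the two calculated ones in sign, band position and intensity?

Following your compound from column to cuvette, the first thing that can change is its charge, and a calculation on the wrong species could give different bands or even the wrong sign. In 0.1% TFA the imidazole is protonated, and the carboxyl, made very acidic by the adjacent trimethylammonium, is only partly so. Drying removes free TFA but leaves the counterion and perhaps an extra equivalent of acid. In dilute methanol, trifluoroacetate is too weak a base to strip much of the imidazolium, and a little residual acid should leave mostly carboxylate. A wrong assignment would need another form to dominate and have an opposing spectrum, which is unlikely. Your monocation is the sensible model, provided you build it with imidazolium, carboxylate and trimethylammonium groups.

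The compound could also racemise or form its methyl ester. Racemisation is mainly a risk in base, however, and partial racemisation would only weaken the curve. Esterification should be negligible in a fresh solution at room temperature.

What does reach the final number is the trifluoroacetate, which proton NMR will miss. The betaine weighs about 211 g/mol, against 325 with one TFA and 439 with two. Weighing the salt as free betaine would understate Δε by roughly a third to a half, without changing its sign. An internal standard in your NMR sample would give you the true amount.

If the compound is S, your measured curve should match the calculated S curve in the signs and order of its main bands, and be approximately the mirror image of the R curve. Expect the main features at roughly 205 to 230 nm, aligning reasonably after you apply the same UV shift to both calculations, with the shortest wavelengths limited by methanol absorption. Relative intensities should be similar, but absolute intensity may differ by roughly twofold and can be scaled. That agreement would support assigning S.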